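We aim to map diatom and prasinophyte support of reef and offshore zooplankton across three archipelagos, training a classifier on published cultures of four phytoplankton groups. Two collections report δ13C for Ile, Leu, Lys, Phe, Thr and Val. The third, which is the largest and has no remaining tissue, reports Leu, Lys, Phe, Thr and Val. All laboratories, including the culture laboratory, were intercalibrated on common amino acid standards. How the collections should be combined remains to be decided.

Colleague's assessment: Offsets between laboratories would ordinarily be my first question, but the intercalibration addresses them.

The harder matter is that the tables have unequal sets of columns. Merging on those held in common makes every dataset as limited as the least complete one, and if the discarded column carries the difference between two classes, that difference is lost everywhere.

Here the third collection would force isoleucine out of the other two. The resulting map could suggest that reef and offshore feeding are much the same, even in archipelagos where your data can distinguish them.

Ile is critical for telling cultured diatoms from prasinophytes. A missing Lys column would be tolerable, since all four groups separate without it, but the five you share leave this pair overlapping. As that is known from a single library, begin by fitting the cultures on both panels, recentring each time, and compare the cross-validated confusion matrices pair by pair. If the overlap is confirmed, assign sources only in the two complete collections, using all six amino acids. For the comparison across all three archipelagos, centre every animal on its mean over the shared five, and test reef against offshore one amino acid at a time, starting with Phe, Thr and Lys.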